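A hasty reader might take a high melting temperature as proof that an HIV envelope vaccine protein will last. Yet protein that is stable in buffer can lose all detectable antibody binding within days in carbomer-lecithin adjuvant at body temperature. The cause is unknown. Chemically cross-linking the protein beforehand protects it.

The general point is that a protein's condition at preparation need not survive its wait for use.

**Exercise**

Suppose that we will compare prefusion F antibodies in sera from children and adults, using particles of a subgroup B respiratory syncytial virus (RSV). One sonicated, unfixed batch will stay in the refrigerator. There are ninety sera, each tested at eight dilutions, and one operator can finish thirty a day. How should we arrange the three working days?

**Solution**

The refrigerated batch corresponds to the protein waiting in adjuvant, although the cases share only a pattern. F is known to refold spontaneously, and antibodies that recognise both shapes can keep binding, concealing the change.

Later sera would probably read too low. Testing children first could therefore manufacture an age difference. Mixing the groups each day removes that confounding, but cannot restore a missing target.

On strain A2, prefusion F can be scarce after sonication, falls sharply within a day at 4 °C and is almost gone by day three. Subgroup B may differ, so first compare fresh and aged portions with prefusion-specific and total-F antibodies. Unless it proves stable, schedule a timed, unsonicated harvest for each day's mixed set of sera. Alternatively, fix one fresh batch for 12–24 hours at room temperature, trying concentrations around 0.05% formaldehyde and selecting the middle of the window that keeps both signals.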